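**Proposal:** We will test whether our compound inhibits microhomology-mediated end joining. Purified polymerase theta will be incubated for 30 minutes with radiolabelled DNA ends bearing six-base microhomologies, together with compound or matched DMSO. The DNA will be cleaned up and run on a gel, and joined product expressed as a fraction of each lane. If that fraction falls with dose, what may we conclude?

**Review:** With any treated-versus-untreated comparison, I ask whether the treatment could change the production of the signal separately from the process. Sugar can reduce the carbon dioxide released from soil organic matter without necessarily slowing its breakdown, possibly because microbes switch fuels. In repair work, birabresib can make cells carrying EJ2-GFP fluoresce without added nuclease, obscuring inhibition.

That problem needs cellular machinery between the repair event and its readout. This reaction contains neither cells nor a reporter gene. The label is on the DNA before the compound arrives, and the joined molecules are themselves what is measured.

Proceed as written, plotting joined fraction against dose. A reproducible decline would show that the compound inhibits joining by polymerase theta in this purified system.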